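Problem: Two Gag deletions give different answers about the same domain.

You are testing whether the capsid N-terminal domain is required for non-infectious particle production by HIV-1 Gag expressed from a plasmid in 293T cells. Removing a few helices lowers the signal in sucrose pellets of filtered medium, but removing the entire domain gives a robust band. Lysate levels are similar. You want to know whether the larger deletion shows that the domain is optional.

Possible cause: Both mutants may be defective. Gag can reach the pellet in stainable amounts without forming recognizable particles, plausibly as aggregates attached to shed membranes. How commonly this occurs is unknown.

Action: Use thin-section electron microscopy, above all on the mutant that looks normal. Include intact Gag and vector-only cells, fix at the roughly 48-hour harvest, and repeat with a separate transfection. Look through the cytoplasm, along the plasma membrane and outside the cells. Intact Gag should yield dense, round shells of approximately 100 nm.

Interpretation: If the larger deletion produces round buds and detached particles, the domain is dispensable for their formation in this system. If it produces only broad, dark membrane patches, examine the pellet under the microscope for particles that sectioning missed. When both preparations contain only abnormal material, the domain is required for recognizable particles under your conditions, although misfolding could be the reason.

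Avoid: Do not substitute a myristoylation-defective control for imaging, because vesicle-associated release could also depend on that modification. Without micrographs, report pelletable release and leave assembly open.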